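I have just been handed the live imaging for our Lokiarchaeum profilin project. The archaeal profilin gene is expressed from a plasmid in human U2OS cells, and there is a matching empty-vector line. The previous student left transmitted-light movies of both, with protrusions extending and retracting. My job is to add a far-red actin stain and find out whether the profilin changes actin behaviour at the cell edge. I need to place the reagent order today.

I should order a probe designed for fast actin turnover in eukaryotes, such as FastAct_X, and use its standard mammalian protocol.

The word Lokiarchaeum did make me pause. When the cells being stained are themselves Lokiarchaeum, eukaryotic performance is a poor guide. FastAct_X and SiR-actin give hardly any signal there, possibly because the actin is so divergent. For those cells I would use original FastAct at 1:1,000 for three hours or longer, and time protrusions without dye because it slows them by around half.

However, my only archaeal component is the profilin. The probe will cross a human membrane and bind human actin, which is what it was developed to do. I have no reason to import the archaeal probe ranking, incubation or slowdown factor.

I will stain both lines identically, at the lowest recommended concentration that gives clear edges, and film them with the same settings. As with any live stain, I will check an unstained dish for obvious changes in movement. Then I can compare the profilin line with the empty-vector line as planned.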